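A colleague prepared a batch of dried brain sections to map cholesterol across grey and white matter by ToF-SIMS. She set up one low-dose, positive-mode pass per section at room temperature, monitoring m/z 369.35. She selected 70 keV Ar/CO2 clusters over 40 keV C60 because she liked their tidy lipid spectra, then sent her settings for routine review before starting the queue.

The beam should change before this batch runs. A tidy spectrum shows limited fragmentation, whereas a bright image also needs efficient ejection and ionisation. Here, the C60 she rejected should produce more cholesterol counts, and Ar/CO2 risks losing grey matter almost entirely. C60 is no sure cure, because it detects grey matter well in some laboratories and barely in others. She should start with water clusters, then verify that choice against C60 on leftover tissue, holding dose and area constant and averaging about five fields each in cortex and corpus callosum.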